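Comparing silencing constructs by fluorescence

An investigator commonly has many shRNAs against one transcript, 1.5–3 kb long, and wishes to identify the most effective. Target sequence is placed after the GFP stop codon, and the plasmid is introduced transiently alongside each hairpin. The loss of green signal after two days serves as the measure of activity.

The customary design uses one full-length reporter, which appears impartial but can underestimate silencing and tends to penalise sites distant from GFP. No hairpin should be rejected on that basis alone.

Instead, prepare a separate reporter for each target-bearing region of about 400–650 bp, joined directly after the stop codon. Test every hairpin against its own region, and express knockdown relative to that reporter's empty-vector control. These lengths are a working guide drawn from sparse evidence. Check for any remaining decline with distance, and confirm selected hairpins on the native RNA.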